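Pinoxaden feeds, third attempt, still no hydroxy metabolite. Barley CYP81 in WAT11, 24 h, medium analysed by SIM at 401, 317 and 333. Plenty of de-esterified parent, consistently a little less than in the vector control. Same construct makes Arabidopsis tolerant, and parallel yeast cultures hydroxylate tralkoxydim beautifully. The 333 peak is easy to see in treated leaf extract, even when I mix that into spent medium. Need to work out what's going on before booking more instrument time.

My best bet is that the enzyme is working and the product is the carboxylic acid at m/z 347, which your three ions can't see. The Arabidopsis tolerance and consistent extra parent loss both suggest turnover, and your spike rules out serious ion suppression. The 333 metabolite is a primary benzylic alcohol, and over 24 h the P450 or yeast dehydrogenases may oxidise it until none is detectable. Less likely, this CYP81 attacks a different position, or the product is staying in the cells.

Before booking, feed some of the 333 material, ideally a collected fraction from leaf extract, to CYP81 and vector cultures and cell-free medium. Alongside, repeat the pinoxaden feed, sampling at 0, 2, 6 and 24 h to catch any transient alcohol. Keep the medium, extract the pellets with 80% acetonitrile and freeze everything.

Then book one session, starting with your old samples and adding positive ions at 347.16 for the acid and 331.17 for the aldehyde. The acid peak may be small, so require it to exceed vector background and confirm it by fragmentation or a standard. Follow with full scan in both polarities for anything else specific to CYP81, including 315 for water loss. If vector cultures turn the added 333 into 347, yeast can finish the oxidation itself. If it just disappears, check the pellets. If it survives, suspect a different product or very slow turnover.

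If nothing shows, try microsomes with 1 mM NADPH and 20 to 50 µM de-esterified pinoxaden for an hour, which bypasses uptake and most downstream metabolism. Comparing treated transgenic and wild-type Arabidopsis is the other direct route to the product.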